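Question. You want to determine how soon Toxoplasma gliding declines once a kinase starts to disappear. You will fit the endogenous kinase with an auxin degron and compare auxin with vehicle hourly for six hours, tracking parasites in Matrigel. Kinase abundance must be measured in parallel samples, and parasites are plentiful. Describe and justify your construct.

Model answer. The starting point of this curve is set by a modified protein, and modifications can block interactions needed for full activity. Similarly, a peptide's FLAG tag can prevent an enzyme from cyclising it, possibly through charge. A fluorescent protein would simplify measuring abundance, but might lower gliding before time zero. The curve could stay flat, falsely suggesting a late role or none.

A fluorescent degron can remove the auxin-versus-vehicle difference, probably through bulk, even with efficient degradation and responsive egress assays. I would therefore attach a linker, minimal degron and HA, enrich with a separate drug marker, and genotype clones. Hourly HA immunoblots would give abundance. In three biological replicates, I would check that untreated parasites glide like the untagged parent, and that the parent ignores auxin.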